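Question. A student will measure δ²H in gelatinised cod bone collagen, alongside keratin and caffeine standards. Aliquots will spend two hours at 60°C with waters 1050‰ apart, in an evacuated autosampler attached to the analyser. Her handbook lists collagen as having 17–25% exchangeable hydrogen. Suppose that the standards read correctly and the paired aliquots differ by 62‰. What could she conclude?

Model answer. Any verdict depends on whether the handbook's yardstick was made under conditions like hers. An expectation set where a response is large will overstate it where it is small. For example, a gene delivery dose calibrated on cells with an efficient receptor greatly overpredicts delivery to cells carrying only a poor one.

The handbook range mostly reflects offline equilibration, in which vapour re-adsorbed during handling may add to apparent exchange. Her method is online. Trusting the range, she would expect at least 180‰, and wrongly blame a leak or damaged collagen.

Her fraction is 62/1050, or 5.9%, taking the fractionation factor as one. That fits the roughly 5–10%, typically 6%, which this online method can give, and is below even half the handbook range. Not every laboratory finds the same, so she should check that it repeats across her samples and runs. With good standards, she should keep the two-hour equilibration and correct each sample by its own fraction.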